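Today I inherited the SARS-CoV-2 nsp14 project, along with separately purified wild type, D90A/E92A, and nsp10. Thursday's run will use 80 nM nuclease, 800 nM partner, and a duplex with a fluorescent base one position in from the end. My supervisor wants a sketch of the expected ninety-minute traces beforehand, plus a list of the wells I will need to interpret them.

I can sketch a quick wild-type plateau and a flat blank, but the mutant needs measuring. It might lag and then creep upward with nsp10. Support for that is thin, and other labs see nothing by FRET or gel, for unexplained reasons.

Before calling any rise contamination, I need each protein alone and each nuclease with nsp10, at identical concentrations, for the whole run. Comparable activity in a lone subunit would suggest stray RNase. Activity only after mixing would favor real catalysis, without excluding wild-type carryover. I will also check this batch by FRET.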